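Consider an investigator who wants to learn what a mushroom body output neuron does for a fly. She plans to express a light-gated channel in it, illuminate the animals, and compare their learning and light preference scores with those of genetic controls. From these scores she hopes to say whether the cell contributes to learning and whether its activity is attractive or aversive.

An optogenetic result depends on the light dose. In two fly output cell types, learning effects are sometimes detectable at a low dose but not the highest, and sometimes only at the highest. Activating these cells also shifts light preference in opposite directions under dim and bright light. The cause, and how widely this holds, remain unknown. No single setting is therefore a safe default. Before accepting a null or assigning valence, test several doses, including low ones, compare with genetic controls at each, and report them all.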